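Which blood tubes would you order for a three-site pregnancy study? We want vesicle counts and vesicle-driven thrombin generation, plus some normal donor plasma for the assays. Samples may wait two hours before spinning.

Order 3.2% sodium citrate plastic tubes with low contact activation, such as Sarstedt Monovette 0.106 M, using the same product at all three sites. Plastic tubes vary, so check that donor plasma gives flat blanks before buying in bulk. Use a 21-gauge needle, discard the first tube and fill completely.

Two hours is acceptable if tubes stay upright and unshaken at room temperature. Keep delays similar and record them, since platelets keep shedding vesicles. Spin twice at 2,500 g for 15 minutes, then aliquot and freeze at −80 °C. Process donor plasma likewise but promptly, pooling enough for the whole study.

Add an EDTA tube for counts only if longer delays are likely, as it holds them steadier but doesn't suit thrombin generation. Use corn trypsin inhibitor only if tissue factor activity is all you want, since it suppresses the vesicles' contact-pathway signal. If washed vesicles are your only trigger, pilot blocking the donor plasma's tissue factor pathway inhibitor with antibodies, or weak samples may give unfinished, poorly repeatable curves.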